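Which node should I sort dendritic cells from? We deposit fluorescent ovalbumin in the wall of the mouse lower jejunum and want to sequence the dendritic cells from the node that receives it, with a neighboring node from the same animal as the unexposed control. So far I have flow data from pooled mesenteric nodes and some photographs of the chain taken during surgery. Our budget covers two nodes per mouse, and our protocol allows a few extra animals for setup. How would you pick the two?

First map your injection site with black Chinese calligraphy ink, such as the AMI brand. In an anesthetized setup mouse, expose the nodes and start filming. Slide a 29G needle in horizontally, bevel up, and inject 10 µl as supplied, raising a small subserosal pocket. The deposit stays compact while the draining node darkens within seconds. Photograph it at one minute.

Your control depends on that choice of bottle. Evans blue or Chicago blue at 2% spreads enough to make unexposed neighbors look connected. India ink and graphite sit where you put them, so even the true draining node looks like a suitable control. This ranking is qualitative and covers one brand of each ink, so check that yours darkens a node within a minute from the ileum.

Expect the lower jejunum to reach both the third and fourth small-intestinal nodes, counting from the proximal end, which makes an immediate neighbor a risky control. Before sequencing, give ink-free mice your ovalbumin and run each node separately by flow at 24 hours. Choose a mapped node containing labeled dendritic cells and an unmapped one without them.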